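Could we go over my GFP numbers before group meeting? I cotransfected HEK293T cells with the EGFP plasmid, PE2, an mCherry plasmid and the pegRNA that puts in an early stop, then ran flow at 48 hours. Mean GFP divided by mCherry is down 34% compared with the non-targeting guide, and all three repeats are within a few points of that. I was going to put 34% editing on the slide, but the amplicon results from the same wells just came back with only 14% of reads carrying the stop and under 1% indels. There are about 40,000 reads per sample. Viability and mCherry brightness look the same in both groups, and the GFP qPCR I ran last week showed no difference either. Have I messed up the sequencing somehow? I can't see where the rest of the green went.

Your sequencing is probably fine. The assays measure different things, so put "14% of reads edited, 34% lower GFP/mCherry" on the slide. At 40,000 reads, sampling error can't explain the gap. I'd consider three causes, likeliest first.

1. The editor dims GFP without editing it. A targeted nickase can lower reporter protein with mRNA unchanged, so flat qPCR doesn't exclude this. The mechanism is unknown. Your non-targeting guide never brings the editor to GFP, and mCherry only corrects for delivery. A background of about 23% on top of 14% editing would give your 34%, though it may not explain the whole gap.

2. The DNA you sequenced isn't all being expressed. Much transfected plasmid never reaches the nucleus, so it dilutes your reads without being edited or making GFP. Plasmids edited only on the template strand can also make mutant message while contributing one unedited strand to the PCR. Sequencing cDNA gets around both problems.

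3. The pegRNA interferes with translation. Depending on the strand targeted, either its spacer or its extension is complementary to the GFP message, which could lower protein with mRNA unchanged. This is speculative.

To separate them, repeat the transfection with three extra conditions: your pegRNA with Cas9 H840A nickase lacking reverse transcriptase, your pegRNA without editor, and PE2 with a matched pegRNA encoding a silent change. At 48 hours, split each well between flow, DNA and RNA. Treat the RNA thoroughly with DNase, include no-RT controls to catch plasmid carryover and sequence the same amplicon from cDNA. If you still have last week's RNA, you can check that now.

If the nickase or silent control dims, that much loss can occur without a stop, and dimming without editor points to the pegRNA itself. If about a third of cDNA reads carry the stop and the controls stay bright, it's the second cause.

The loss due to editing is roughly 1 − P/K, where P and K are GFP/mCherry with PE2 and with nickase. This assumes that the effects multiply, both proteins cause equal background and edited copies are dark, so quote the sequenced value if they disagree.

Should it stay murky, move to a single-copy integrated GFP and count negative cells after about a week, checked by sequencing.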